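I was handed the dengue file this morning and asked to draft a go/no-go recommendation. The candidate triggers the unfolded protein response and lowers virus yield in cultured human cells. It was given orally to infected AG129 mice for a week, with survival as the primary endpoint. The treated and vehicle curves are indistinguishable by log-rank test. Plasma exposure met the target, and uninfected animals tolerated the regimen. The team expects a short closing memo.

AG129 mice lack type I and II interferon receptors, and this compound works through the host. Its stress mechanism could still require interferon, so I may be looking at a false negative. I need AG129 and wild-type macrophages infected side by side, with vehicle or a nontoxic drug concentration. Provided both support replication, I will compare their values of log10(vehicle titer / treated titer). If both respond, the no-go gains weight. If only wild-type cells respond, I will write "unresolved" and request receptor blockade, since strain background could also explain that.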